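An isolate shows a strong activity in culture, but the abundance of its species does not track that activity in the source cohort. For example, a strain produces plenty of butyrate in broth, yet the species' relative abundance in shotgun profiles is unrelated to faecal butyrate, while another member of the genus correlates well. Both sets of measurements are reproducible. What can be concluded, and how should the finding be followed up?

The isolate can make butyrate, but its species' abundance, as labelled, does not predict faecal levels in this cohort. These findings are compatible, because production depends on substrate, pH, cross-feeding and strain, and faecal butyrate is only what remains after absorption. The correlated relative may be a producer or simply share favourable conditions.

Start with the existing data. Profile the isolate's own reads with the cohort's pipeline to check that it isn't reported as that relative, since marker-based and whole-genome labels can differ. If they do, use the profiler's label. Then quantify community butyrate pathways, including but and buk. Retest using absolute abundance, adjusting for stool water and diet where possible.

Next, compare several strains of both species on relevant fibres, with acetate, at pH 5.5 to 6.5. The strongest test is adding or omitting each in a defined community and measuring butyrate over time, using labelled substrate if the route remains unclear.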